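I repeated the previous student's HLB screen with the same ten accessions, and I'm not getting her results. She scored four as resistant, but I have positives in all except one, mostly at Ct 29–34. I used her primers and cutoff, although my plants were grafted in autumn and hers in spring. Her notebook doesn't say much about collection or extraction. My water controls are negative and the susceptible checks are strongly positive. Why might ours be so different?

My best bet is a difference in sampling or extraction. Did your samples include bark or twigs? On infected rootstocks, resistant scions, at least Australian lime types, can have negative leaves but positive stems, even at the tip, probably from bacteria or DNA carried upward. If you used leaves, you may be detecting low infections she missed. Ct 29–34 could still mean partial resistance, given your strongly positive checks. Season is the next suspect, since summer heat after spring grafting can suppress CLas, and she may also have sampled sooner.

Water controls don't exclude carryover during extraction, so first resample the three disputed accessions, testing mature midribs well above the graft separately from stems. Process them with extraction blanks, apart from the susceptible checks.

If her DNA survives, run it alongside yours, neat and diluted tenfold, with a plant control to reveal inhibition or poor recovery. Her raw files may also show signals just beyond the cutoff.

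If leaf positives repeat with clean blanks, trust them, and retest in three months to see whether titres stay low. If only stems are positive, keep those accessions, graft their budwood onto healthy sweet orange to check transmission, then prune hard and test the new leaves.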